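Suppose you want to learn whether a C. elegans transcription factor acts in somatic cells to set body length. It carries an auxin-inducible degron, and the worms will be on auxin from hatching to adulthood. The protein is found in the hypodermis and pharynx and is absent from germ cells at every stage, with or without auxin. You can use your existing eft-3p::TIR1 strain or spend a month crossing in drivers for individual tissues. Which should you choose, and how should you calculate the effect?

A hasty choice of the extra crosses would spend a month excluding a site of action that is already excluded. To see why, follow how the length difference arises.

Auxin and TIR1 remove the tagged protein, and the animal responds to its loss wherever that occurs. In each tissue, amount lost = amount initially present × fraction removed. A somatic conclusion requires the germline loss to be negligible.

Under prolonged auxin treatment, eft-3p::TIR1 can deplete targets in germ cells as well as the soma. Results differ between labs, so a target present in germ cells has to be checked there in your own strain and conditions. This factor, however, is absent from those cells throughout treatment. The amount present is zero, so the amount lost is zero whatever the fraction.

Confirm somatic depletion, and measure stage-matched animals. Then calculate:

Effect = (length with auxin − length without) in the driver strain − the same difference in tagged worms lacking TIR1.

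The second term removes the effect of auxin itself. Use the existing strain, and read a reproducible effect as somatic action.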